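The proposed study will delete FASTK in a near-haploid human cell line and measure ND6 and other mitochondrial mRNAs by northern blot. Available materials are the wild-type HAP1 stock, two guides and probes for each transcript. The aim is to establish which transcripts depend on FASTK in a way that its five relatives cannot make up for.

Ordinarily, a knockout defect would be read as failed compensation, but that assumes the relatives are expressed. HAP1 can lack FASTKD2, which would leave our knockout missing two members. Because laboratories' findings differ, we will first test our stock for all six by RT-PCR and immunoblot, with 143B as the FASTKD2-positive control. We will reblot after editing and confirm any rise or fall in an independent clone. If FASTK itself is absent, we will change stocks. If a relative is absent, we will report it and assess compensation only among expressed members.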